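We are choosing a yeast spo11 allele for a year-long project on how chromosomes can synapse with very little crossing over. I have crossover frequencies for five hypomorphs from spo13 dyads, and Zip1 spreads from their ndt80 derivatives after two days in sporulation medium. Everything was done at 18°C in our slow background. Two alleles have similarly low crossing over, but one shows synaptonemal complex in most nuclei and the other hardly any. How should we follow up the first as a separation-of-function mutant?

First establish that it separates anything. Your crossovers come from cells that finished meiosis, whereas your spreads come from cells held in prophase. That hold can restore synaptonemal complex (SC) dramatically in some hypomorphs and scarcely at all in others, probably by allowing more breaks. It could explain your entire contrast.

Repeat the cytology in isogenic, homozygous NDT80 diploids at 18°C. Sample each strain around 30 hours to locate its peak of Red1 and SC, then harvest there. Costain for Red1 and Zip1, and pick at least 100 nuclei by Red1 alone, however many slides that takes.

Treat a lone Zip1 line as negative, two or more as partial SC, and nucleus-wide lines as full SC. Calculate (partial + full) / Red1-positive nuclei and full / (partial + full), then plot both against your dyad crossover frequencies.

Commit to the project only if the candidate still synapses unusually well, including at neighboring times. If its SC falls into line with its crossing over, you have an allele that benefits from extra time.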